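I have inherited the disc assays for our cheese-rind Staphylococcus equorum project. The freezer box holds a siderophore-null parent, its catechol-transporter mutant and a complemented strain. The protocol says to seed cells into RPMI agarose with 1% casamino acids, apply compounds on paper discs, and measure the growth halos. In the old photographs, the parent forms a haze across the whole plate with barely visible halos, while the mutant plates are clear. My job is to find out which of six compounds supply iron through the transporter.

What bothers me is the growth far from any disc. A strain without a siderophore should struggle there, and the mutant does. Casamino acids can contain catechol-like iron carriers, so we may have poured a transporter substrate into every plate. That would hide the parent's halos and make the mutant look sick. Loading the discs more heavily would leave the background in place, and I cannot count on Chelex, which removes metals, to remove an organic ligand.

The active compound is unidentified, and nobody knows how common it is across suppliers, so I need to test our bottle.

1. I will seed washed parent and mutant cells into plates with and without casamino acids, each with and without 20 µM FeCl₃, using no discs.

2. If the supplement favors the parent and iron evens out the lawns, I will suspect a carrier and check that complementation restores the haze. If the mutant stays behind with iron, I will look for another defect.

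3. I will use plain RPMI agarose if it supports a good lawn with iron. Otherwise I will add the smallest sufficient amount of filter-sterilized purified amino acids, covering auxotrophies. That swap is only a precaution, so it must pass the same comparison.

4. I will accept the plates when both strains grow poorly unaided, both grow with excess iron, and a known usable catechol gives a halo on the parent but not the mutant.

5. Then I will test the six compounds on all three strains. My response measure will be halo diameter around the compound disc minus that around a solvent disc, recording the disc's own diameter when nothing grows.

I will assign a compound to the transporter only if its response shrinks in the mutant and comes back in the complemented strain.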